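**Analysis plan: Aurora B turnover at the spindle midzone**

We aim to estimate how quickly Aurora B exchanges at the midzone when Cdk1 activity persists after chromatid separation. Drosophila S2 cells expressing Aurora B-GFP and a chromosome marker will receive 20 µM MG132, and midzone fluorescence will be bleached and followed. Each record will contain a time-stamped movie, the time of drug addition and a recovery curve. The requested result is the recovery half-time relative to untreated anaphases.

The comparison requires truly arrested cells. Dosing at separation, although effective in U2OS and RPE1, would give us recovery curves from normally exiting cells, because S2 cells respond slowly. We will therefore mark many metaphases, dose them together and image every five minutes. Cells will qualify when onset time minus addition time is about 30–60 minutes. As that interval is thinly supported, our first session will verify that their chromatids remain separated and condensed after controls exit. We will bleach qualifying cells, and fit recovery, only before any metaphase-like reorganisation.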